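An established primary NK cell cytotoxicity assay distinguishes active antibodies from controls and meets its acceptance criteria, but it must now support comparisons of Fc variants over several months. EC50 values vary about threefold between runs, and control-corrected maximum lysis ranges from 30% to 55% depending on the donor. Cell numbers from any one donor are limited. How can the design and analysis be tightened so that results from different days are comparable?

Report potency relative to a reference antibody on every plate, which cancels much of the donor and day variation.

1. Freeze single-use aliquots of one wild-type reference lot, targets and donor NK cells. Fix the passage window, overnight rest, effector ratio and incubation time.
2. Run eight doses in duplicate, comparing variants within each donor. Use four to six donors, ideally CD16 genotyped, overlapping them between batches.
3. Report EC50 ratios where curves are parallel, and relative maximum lysis separately. If plateaus differ, compare areas under the curves over a fixed dose range. Correct lysis against effectors plus targets without antibody. A deglycosylated control can still trigger primary NK killing at high doses, so subtracting it can understate maximum lysis.
4. Analyze log ratios with donor and run as random effects, reporting geometric means and confidence intervals.
5. Track a second control antibody to reveal drift and the smallest trustworthy difference.

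When cells run short, cut replicates before donors.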